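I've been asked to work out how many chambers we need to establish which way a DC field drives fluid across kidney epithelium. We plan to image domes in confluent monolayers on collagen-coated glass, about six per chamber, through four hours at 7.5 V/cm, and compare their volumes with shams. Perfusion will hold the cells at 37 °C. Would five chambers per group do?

Joule heating is the obvious worry, but the perfusion takes care of that. What bothers me more is that the stimulus reaches both the compartment I'm measuring and the living sheet that anchors it. If the anchorage responds, volume can change for mechanical reasons, and that bias will recur in every replicate.

Here the field sets the monolayer crawling, which probably makes the dome rims fail. I'd see deflation and, since the basal side faces the lumen, call it basal-to-apical transport. Yet domes inflate when this electrotaxis is stalled, so the field appears to fill a lumen whichever surface lines it. More chambers would only make me surer of the wrong sign.

The count therefore has to wait for a pilot. I'll titrate the PI3K inhibitor LY294002 on flat monolayers for near-zero velocity along the field, starting around 25 µM, since 50 µM can reverse the migration. Then I need four groups, field and sham with and without drug, with an hour's preincubation and the same dose in the perfusate. I'll measure movement around each dome and estimate transport only from those below a cutoff set from sham motion, blind to volume. The number of stationary domes per chamber, and their variation between chambers, will set how many I book.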